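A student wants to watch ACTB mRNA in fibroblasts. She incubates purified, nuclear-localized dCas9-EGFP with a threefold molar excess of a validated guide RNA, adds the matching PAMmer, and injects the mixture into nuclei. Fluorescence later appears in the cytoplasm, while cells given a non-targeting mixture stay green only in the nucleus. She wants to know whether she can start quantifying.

**1. When does guide supply undermine this kind of imaging?**
It does so when dCas9 outnumbers guide, as can happen with CMV-driven protein and one U6 cassette. Three to six cassettes and lower, inducible dCas9 expression then help.

**2. Does her experiment need those changes?**
No. She loaded the protein with excess guide before injection, so its supply does not depend on transcription.

**3. How should she proceed?**
She should keep her protocol, compare background-subtracted cytoplasmic-to-nuclear intensity ratios with the non-targeting control, and confirm specificity by single-molecule FISH as usual.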